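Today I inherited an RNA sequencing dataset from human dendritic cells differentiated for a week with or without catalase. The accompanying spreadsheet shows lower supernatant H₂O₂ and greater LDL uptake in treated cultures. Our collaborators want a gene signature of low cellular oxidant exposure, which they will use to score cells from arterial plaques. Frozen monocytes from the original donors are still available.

Most people would start by taking the genes induced by catalase and labeling them the low-oxidant signature. I could get the plaque scores backward that way. A week of extracellular scavenging can cut medium peroxide by about a third while raising the intracellular oxidant signal by half or more, possibly through compensatory production. Support for this is still slim, so I'll check before naming anything.

I will thaw the monocytes and repeat both conditions, each with vehicle, MitoQ or DPI, titrating these compounds to suppress oxidants while keeping cells viable. Every culture gets a medium H₂O₂ assay, CellROX staining, an LDL uptake measurement and expression measurements for my candidate genes. My intracellular readout will be each donor's treated/untreated ratio of CellROX medians, after removing each condition's unstained background.

If that ratio exceeds one, genes whose response is reversed by oxidant suppression are candidates for a high-oxidant signature. Genes for which suppression copies catalase fit the requested label better. I won't name a species or source, since CellROX detects several oxidants and DPI inhibits mitochondrial flavoproteins as well as NADPH oxidases.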